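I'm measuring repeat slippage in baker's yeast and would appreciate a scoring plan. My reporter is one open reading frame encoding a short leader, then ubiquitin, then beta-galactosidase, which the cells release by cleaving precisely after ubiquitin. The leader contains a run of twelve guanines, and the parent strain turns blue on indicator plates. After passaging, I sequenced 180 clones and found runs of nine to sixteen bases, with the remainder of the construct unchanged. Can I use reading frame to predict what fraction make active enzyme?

A quick tally by reading frame would overstate the active fraction if some in-frame repeats left a damaging change in the enzyme. This is a risk when the repeat encodes part of the working protein, where even one additional glycine can eliminate activity. In that situation, new in-frame lengths should remain unresolved until assayed.

Your repeat, however, lies in a leader that is cut away with ubiquitin. Whether that leader has one glycine more or fewer, the released beta-galactosidase has the same amino acid sequence as the parent's. The run determines whether translation reaches the enzyme in the correct frame, so you can use the ordinary rule.

1. Check that each clone has a clear length call. Long single-base runs can slip during amplification, so resequence any with ambiguous traces, as you normally would.

2. Subtract twelve from each length. The blue parent establishes that twelve puts the enzyme in frame.

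3. Predict ON whenever the difference is divisible by three, including zero. In your set, that means nine, twelve and fifteen. All three release the same enzyme and belong in one count.

4. Predict OFF for ten, eleven, thirteen, fourteen and sixteen. These shift the frame upstream of the entire enzyme, so none of its functional portion is spared.

5. Divide the ON count by 180 and report the result as the predicted active fraction. You do not need an unresolved category or a separate validation of each in-frame length.

6. Keep the actual lengths beside the calls. Clones with nine or fifteen bases have slipped even though they remain ON, so they still count as changed when you summarise slippage.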